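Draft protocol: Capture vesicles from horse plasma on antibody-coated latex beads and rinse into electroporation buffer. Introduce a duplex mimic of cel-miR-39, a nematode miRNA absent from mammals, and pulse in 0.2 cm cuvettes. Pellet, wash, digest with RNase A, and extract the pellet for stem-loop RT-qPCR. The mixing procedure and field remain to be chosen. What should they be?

Comments: Native miRNA is the obvious concern, but horses don't make this one. More important is that the analyte touches a large surface which ends up in the measurement. Such surfaces offer numerous unselective footholds. Beads carrying lead-binding DNA also trap other metals in dilute buffer, and magnesium reduces this, probably by filling those sites.

Your latex may similarly collect mimic, inflating cargo readings and concealing the pulse's effect. Antibody-coated magnetic beads do so despite washing and RNase, and need blocking before cargo is added. Test that approach on latex:

1. Expose vesicle-free beads to mimic and process them fully, to see whether any remains.
2. Incubate vesicle-coated beads with 25 µg/mL poly(A) RNA for five minutes. Leave it in and add mimic to 10 ng/µL.
3. Check that unpulsed signal is lower than without blocking.
4. Compare 0, 1 and 3 kV/cm. The highest, 600 V here, loads best on magnetic beads, so look for enrichment rising with field.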